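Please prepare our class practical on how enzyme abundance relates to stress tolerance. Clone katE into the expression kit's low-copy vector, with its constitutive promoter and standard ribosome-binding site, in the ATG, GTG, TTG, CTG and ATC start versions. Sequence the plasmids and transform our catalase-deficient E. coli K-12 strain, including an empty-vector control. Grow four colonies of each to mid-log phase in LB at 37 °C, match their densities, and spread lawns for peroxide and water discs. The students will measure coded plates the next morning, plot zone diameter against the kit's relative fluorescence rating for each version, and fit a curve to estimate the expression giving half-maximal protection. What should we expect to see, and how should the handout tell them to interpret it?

I expect the widest peroxide zones with the empty vector, the smallest with ATG, and none around water. GTG and TTG will probably be intermediate, while CTG and ATC may be indistinguishable from the empty vector. Native katE is mainly a stationary-phase gene, but the constitutive promoter removes that concern for mid-log cultures. A low-copy plasmid should impose little burden, and matched densities and coded plates cover the obvious measurement biases.

The horizontal axis troubles me more. The kit's ratings come from a fluorescent protein, and my constructs have a different coding sequence immediately after the start codon. That can change RNA folding and initiation, and KatE must also acquire haem and assemble into tetramers. The broad ranking will probably carry over, but I have little confidence that the spacing will. Students could fit a smooth curve and obtain a half-maximal value for an enzyme abundance nobody measured.

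Zone diameter also depends on peroxide diffusion and on the whole lawn breaking it down, so half the shrinkage doesn't mean half the protection for a single cell. And if ATG hasn't reached a plateau, the fitted maximum, and hence the midpoint, will be largely guesswork.

I'll keep the constructs and plates as planned and add a catalase measurement on the same cultures. Equal amounts of concentrated cells go into narrow tubes with Triton X-100 and peroxide, and foam height is read against dilutions of purified catalase. Students will plot zone diameter against that activity as well as the kit rating. The handout will say: "Smaller zones indicate greater peroxide tolerance of the lawn. The kit rating predicts expression using another protein, while foam estimates active catalase. Estimate the activity giving half the maximum zone reduction only if your curve levels off and has points on both sides of the midpoint. Otherwise, report the trend."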